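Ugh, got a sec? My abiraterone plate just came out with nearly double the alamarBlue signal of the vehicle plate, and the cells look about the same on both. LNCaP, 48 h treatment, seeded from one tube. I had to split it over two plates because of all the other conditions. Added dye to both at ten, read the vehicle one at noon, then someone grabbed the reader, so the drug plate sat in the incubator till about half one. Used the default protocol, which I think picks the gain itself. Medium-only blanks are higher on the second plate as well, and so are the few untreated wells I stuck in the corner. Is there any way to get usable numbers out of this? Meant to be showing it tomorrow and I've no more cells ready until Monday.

Yes, probably, using those untreated corner wells. The doubling is almost certainly mostly down to the readout: the drug plate had 3.5 hours with dye against 2 hours, which alone predicts up to 1.75 times the signal. Automatic gain may have changed the scale too. Higher blanks and untreated wells fit that, so don't read it as abiraterone boosting growth.

Check both files for the gain and any overflow values. Then, separately for each plate, subtract its own mean blank and divide by its own blank-subtracted untreated mean. That gives you abiraterone as a percentage of untreated on the same plate, largely cancelling time and gain. If the first plate also has untreated wells, compare vehicle with those. If they match, untreated is a reasonable stand-in for vehicle. Otherwise, you can't separate drug from solvent effects. Don't just divide by 1.75, as the reaction may not have stayed linear.

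The weak points are that corner wells suffer from evaporation and you only have a few. Also, if the second plate was bright pink, the dye may have been running out, which compresses differences. A large effect would be informative, but I wouldn't trust a 10 to 20% shift. Little change would be unsurprising in LNCaP at 48 hours. If the drug wells still read high after correction, that needn't mean more cells, as abiraterone acetate can increase dye reduction per cell, at least in stripped serum.

If you still have the plates and the cells look healthy, photograph them now. You could also swap gently into fresh medium with 10% dye and read both after the same interval at one fixed gain, though LNCaP lift easily. Fixing and counting Hoechst-stained nuclei is a better independent check if you have an imager.

Tomorrow, show individual wells as a percentage of same-plate untreated signal, labelled as one preliminary experiment with edge controls. If the corner wells disagree badly, show the photographs instead.

On Monday, put vehicle and blanks on every plate, use inner wells, fix the gain and stagger dye addition to match your reader booking. Use nuclear counts or DNA content as your measure of cell number. Consider a four or five day treatment too.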